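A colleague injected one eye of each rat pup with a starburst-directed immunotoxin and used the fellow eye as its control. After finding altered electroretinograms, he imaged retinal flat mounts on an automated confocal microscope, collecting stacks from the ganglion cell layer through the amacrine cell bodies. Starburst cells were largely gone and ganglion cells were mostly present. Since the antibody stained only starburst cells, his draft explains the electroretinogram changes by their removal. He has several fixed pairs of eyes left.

**Review**

The stacks end too early to support that explanation. Selective staining does not guarantee selective killing, and horizontal cells, which lie beyond the imaged depth, can suffer as badly as the target. Whether they do in rats needs checking. Section the remaining eyes vertically, validate calbindin labeling in controls, and count horizontal cells separately at matched eccentricities. Compare their loss, 1 − (treated density / control density), with the starburst loss. Until then, the draft should report a treatment effect and leave the responsible cell type open.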